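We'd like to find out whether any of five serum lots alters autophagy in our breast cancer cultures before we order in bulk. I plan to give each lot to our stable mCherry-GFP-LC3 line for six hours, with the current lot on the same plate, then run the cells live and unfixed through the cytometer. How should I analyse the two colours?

Most people would ask about fixation abolishing lysosomal acidity, but your cells are live. I'd look instead at whether your natural normaliser is consumed by the pathway you're testing, because two quantities that decline together give a deceptively steady ratio. Lipid chemists meet this when they divide PIP2 by its precursor, PI. Knocking down PIP2 synthesis can lower PI too, for reasons unknown, and mask the loss.

Your counterpart to PI is mCherry. It is digested after GFP is quenched, and within six hours can fade almost as much. GFP/mCherry could therefore pass a lot that really stimulates flux. Labs disagree about this behaviour, so include starved wells and see what red alone does.

Give every lot to cells expressing mCherry-GFP without LC3 as well, since nonspecific shifts of several percent matter here. Express each colour relative to the current lot, then divide the reporter's value by the control line's. One minus the corrected green value scores autolysosome formation, and one minus the corrected red scores degradation. Flag any lot that shifts either score beyond the current lot's variation across at least three independent experiments.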